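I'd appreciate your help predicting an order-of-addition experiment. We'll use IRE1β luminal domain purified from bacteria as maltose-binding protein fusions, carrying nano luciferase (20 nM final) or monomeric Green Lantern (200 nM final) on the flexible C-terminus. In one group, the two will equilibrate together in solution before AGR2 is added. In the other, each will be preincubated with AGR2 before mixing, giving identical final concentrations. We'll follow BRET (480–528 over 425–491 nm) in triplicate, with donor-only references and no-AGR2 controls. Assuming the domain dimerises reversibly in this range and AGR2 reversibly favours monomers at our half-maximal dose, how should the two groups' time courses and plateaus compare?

With reversible binding, equilibrium depends only on final composition, which your groups share. The premixed group starts with donor–acceptor dimers that AGR2 will deplete, while the separately preincubated group starts with none and must form them. Slow dimer exchange could leave a gap in a short recording, but that only delays convergence, so read until both curves flatten. Fading luciferase output largely cancels in the ratio.

Expect the premixed group's BRET to start high and fall, and the preincubated group's to start near the donor-only baseline and rise, not necessarily at the same rate. Both should reach the same plateau, roughly halfway between the no-AGR2 level and the level at saturating AGR2.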